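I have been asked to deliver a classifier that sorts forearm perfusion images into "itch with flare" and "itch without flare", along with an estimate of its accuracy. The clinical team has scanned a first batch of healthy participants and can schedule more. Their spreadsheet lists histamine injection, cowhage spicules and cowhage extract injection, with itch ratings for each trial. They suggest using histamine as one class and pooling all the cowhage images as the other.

My accuracy estimate will mean nothing if the labels are wrong, and pooling by agent would make them wrong. I expect around 1 cm² of vasodilation from spicules, but more than ten times that from injected extract. Depth is the presumed explanation, with injected fluid reaching the mechano-insensitive C-fibres that drive flare. I would be teaching the model to call real flares negative.

First I will split cowhage by route and measure every trial. I will multiply pixels above baseline noise by pixel area, using the larger of the 1.5- and 3.5-minute scans. I will begin with a cutoff near 1 cm², check it against vehicle and histamine, and review trials with peak itch under 1.

I also need injected negatives, or the model may just learn needle marks. I will request vehicle sites and 50 µL injections of β-alanine at 8.9 mg/mL and BAM8-22 at 0.04 mg/mL, in synthetic interstitial fluid at pH 7.4. Mast-cell activity is no reason to drop BAM8-22 at that low dose. Since these expectations rest on little evidence, I want pilot scans before training.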